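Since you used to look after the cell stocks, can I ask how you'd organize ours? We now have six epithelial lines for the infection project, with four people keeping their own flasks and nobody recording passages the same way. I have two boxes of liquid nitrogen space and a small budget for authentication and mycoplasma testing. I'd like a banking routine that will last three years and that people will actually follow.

I'd set up a master and a working bank for each line, with one person in charge and a named deputy. Freeze five master and fifteen working vials per line. That takes 120 slots, fits in two 81-place boxes, and leaves room for new lines. Keep masters in one box and working vials in the other, and swap two masters per line into another lab's tank as insurance.

Start from the earliest documented vial of each line, using people's current flasks only as a last resort. Grow one line at a time without antibiotics, freeze the masters, then expand one for the working bank. Use about a million cells per vial in complete medium with 10% DMSO, unless the supplier specifies otherwise. Cool at 1°C per minute to minus 80°C, move to nitrogen the next day, and test-thaw a vial from each batch.

Spend the money first on mycoplasma PCR for every bank and one STR profile per human master, checked against Cellosaurus. Then test running cultures for mycoplasma every month or two, and quarantine new arrivals until they pass. Replace anything positive or misidentified.

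For daily use, thaw one vial per active line each quarter and split it among whoever needs it. People can keep their own flasks and medium, but nobody freezes back into the bank. That uses twelve vials per line over three years, whereas separate thaws for four people would empty it within a year. Refill from a master when three remain. Primary or differentiation-sensitive lines may need more frequent thaws and a bigger share of the space.

Make every split add one passage, and label flasks with line, lot, thaw date and passage, such as P12+4 for four splits since thawing. Keep one shared spreadsheet with a row per vial and a QR code to it by the tank. Put the quarterly thaw in the lab calendar, and discard old flasks once the new ones are growing well.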